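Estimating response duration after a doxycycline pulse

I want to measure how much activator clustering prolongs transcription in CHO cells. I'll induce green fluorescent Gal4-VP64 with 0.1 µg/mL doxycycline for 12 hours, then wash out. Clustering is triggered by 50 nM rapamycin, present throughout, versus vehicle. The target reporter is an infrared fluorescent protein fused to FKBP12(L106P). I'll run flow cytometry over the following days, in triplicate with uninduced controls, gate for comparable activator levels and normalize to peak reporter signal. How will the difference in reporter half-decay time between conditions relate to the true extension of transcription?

I can read a difference in half-decay time as extended transcription only if the reporter is lost at the same rate in both conditions. That makes me look at the tag. FKBP12(L106P) is a destabilizing domain, which causes rapid degradation until a ligand binds, and rapamycin is an FKBP12 ligand. The clustering trigger should therefore also protect the reporter.

Is 50 nM enough to matter? The mutation weakens binding, so protection may be partial, but rapamycin binds FKBP12 very tightly and is present throughout. Roughly, a half-life of a few hours could lengthen towards a day, with dilution by division becoming limiting. That could match or exceed the transcriptional effect. Rapamycin also slows growth through mTOR, reducing that dilution, though I expect this to be secondary.

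Normalizing to the peak removes amplitude differences but leaves the decay rate untouched. Gating on activator levels does not correct it, and uninduced controls have too little reporter to reveal it.

I therefore expect the half-decay difference to overestimate the true extension, and a substantial difference could appear even if transcription stops at the same time in both conditions. I would replace the tag with a ligand-independent degron such as PEST, or follow nascent reporter RNA by intronic RT-qPCR or RNA FISH. I would also run the pulse with a non-clustering activator, with and without rapamycin, to measure how much delay the drug causes by itself.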